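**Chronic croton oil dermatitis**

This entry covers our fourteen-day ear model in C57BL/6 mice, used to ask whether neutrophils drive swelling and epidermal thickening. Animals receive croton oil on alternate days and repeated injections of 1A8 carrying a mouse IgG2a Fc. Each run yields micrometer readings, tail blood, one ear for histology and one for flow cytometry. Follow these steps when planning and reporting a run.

1. Include inflamed isotype controls for each antibody, because irritation alone shifts leukocyte numbers.
2. Take blood at baseline, then 24 hours after and immediately before injections, to catch rebound. Digest the ear on day fourteen.
3. Leave Ly6G out of gating, since treatment masks it. Among live CD45+ CD11b+ events, neutrophils are Ly6C-intermediate, Siglec-F-negative and, in blood, CD115-negative. Score monocytes by CD115 in blood and high Ly6C in ear.
4. Report cells per microliter and per ear as ratios to control, with confidence intervals. Depletion inflates the remaining percentages.
5. **Look for gains as well as losses.** Complete depletion can come with extra blood and skin monocytes, which could hide or create a phenotype. No typical increase is established, so measure ours.
6. **If monocytes rise, repeat before interpreting.** Try rat 1A8 and verify stable monocytes with sustained neutrophil loss. It can deplete poorly in our strain, so keep genetic neutropenia, equally checked, in reserve.
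7. Trust agreement between regimens. An effect confined to murinized antibody remains unresolved, while one confined to rat antibody suggests compensation.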